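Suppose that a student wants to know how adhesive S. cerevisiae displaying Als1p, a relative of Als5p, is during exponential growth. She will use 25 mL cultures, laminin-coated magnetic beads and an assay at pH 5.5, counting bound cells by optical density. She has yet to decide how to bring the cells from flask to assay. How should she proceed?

The undecided step falls immediately before a measurement of normal behaviour. Cells disturbed at that point can carry their reaction into the result, where it passes for an inherent trait. Mouse intestinal organoids, for instance, seem intolerant of low-dose interferon gamma when freshly fragmented, yet tolerate it after 90 minutes of recovery.

For the student, the disturbance would be a conventional spin into assay buffer. Als proteins respond to force, probably by clustering, so she might overestimate adhesion during growth. For pelleted Als1p cells this is a suspicion that needs testing. Nor can she borrow the organoids' recovery period, since resting has not been shown to restore baseline binding.

With Als5p, a single spin and gentle resuspension can raise initial adhesion about 1.7-fold, with no vortexing. She should therefore grow her strain in medium buffered at pH 5.5, slowly pipette 1 mL straight into each tube, and shake with beads at 170 rpm for no more than ten minutes. To settle the suspicion, she should compare untouched cells with cells spun and resuspended in their own medium, in triplicate from two cultures, and allow a wash only if they agree.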